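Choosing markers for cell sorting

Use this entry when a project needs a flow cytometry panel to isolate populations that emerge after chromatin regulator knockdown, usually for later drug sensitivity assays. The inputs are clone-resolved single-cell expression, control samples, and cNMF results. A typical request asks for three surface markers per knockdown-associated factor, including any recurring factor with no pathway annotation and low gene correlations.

Cells can share high usage of a factor while expressing different subsets of its genes. A gate built on three of those genes would then miss much of the intended population, so test unannotated factors before ordering antibodies.

1. Correlate the highest-usage cells with each other over the factor's top 20 genes, because a panel assumes a common profile.
2. Correlate median clone usage with median distance to the clone's PCA centroid, because variability should widen clones.
3. Compare both statistics with factors from 30 same-rank refits of independently permuted genes, because noise also produces factors. Look for lower similarity and stronger dispersion correlation.
4. Repeat at matched depth and within knockdowns, since shuffling leaves these confounders unaddressed.
5. Seek support from ATAC peak entropy and another line. Compare behavior, since the genes may change.
6. If the checks agree, record a variability axis and assay high-usage against low-usage clones instead of gating. Exclude quality-driven factors and defer ambiguous ones.

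Evidence for such axes is narrow, and finding one does not establish that variability causes drug adaptation.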